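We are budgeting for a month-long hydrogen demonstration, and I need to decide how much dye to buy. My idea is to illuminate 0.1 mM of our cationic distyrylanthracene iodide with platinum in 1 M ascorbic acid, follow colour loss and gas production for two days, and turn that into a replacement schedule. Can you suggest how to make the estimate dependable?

Base the purchase on aggregated dye. In your proposed mixture, one member of this family remains dissolved and generates no hydrogen that can be detected. Its active aggregates also bleach less, so timing the solution's fading could inflate your order.

Run a second vial containing 25 µL of 1 M sodium iodide per mL of final mixture, which assembles that compound where the donor alone fails. Mix fast, without annealing, and verify increased glow, scattering and hydrogen with yours. Time how long the active preparation holds an acceptable rate, divide the month by that interval, and buy that many charges plus a reserve.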